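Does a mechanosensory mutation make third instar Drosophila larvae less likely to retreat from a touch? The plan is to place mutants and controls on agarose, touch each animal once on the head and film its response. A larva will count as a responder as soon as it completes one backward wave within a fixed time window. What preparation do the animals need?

The score is settled by the first backward wave. Free larvae seldom string more than one or two together, which is why measurements across consecutive cycles call for dental floss tied around the thorax. Here, however, each animal contributes either a one or a zero, and further waves cannot change that value. It follows that response probability is estimated as responders divided by larvae touched, with bout length appearing nowhere. A tie would only add waves that the touch did not cause. Leave the larvae untied and compare the two proportions.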